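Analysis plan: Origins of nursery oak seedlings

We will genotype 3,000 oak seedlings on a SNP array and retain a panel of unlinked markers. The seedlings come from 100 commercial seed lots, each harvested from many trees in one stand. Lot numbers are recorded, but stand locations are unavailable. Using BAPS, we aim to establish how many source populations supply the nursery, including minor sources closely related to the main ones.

Seed lots will first be clustered as groups, and their best log marginal likelihood will serve as the acceptance threshold. Seedlings will then be clustered individually, with identical data and model, in replicate at maximum K values of 100, 300, 500 and 800. These provisional values will be extended until scores meet or exceed the threshold and stabilise. Repeatability alone will not qualify a result, because a maximum near the expected source count also coarsens initialisation and can consistently conceal minor sources. We will retain the best-scoring partition.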